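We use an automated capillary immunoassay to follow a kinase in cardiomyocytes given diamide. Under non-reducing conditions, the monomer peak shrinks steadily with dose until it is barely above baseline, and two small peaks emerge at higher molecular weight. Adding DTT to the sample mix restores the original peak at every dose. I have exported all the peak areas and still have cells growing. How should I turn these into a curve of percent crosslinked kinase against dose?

Those areas cannot give that curve yet. Your instrument detects by antibody, just as a Western does, so oxidized kinase could sit unseen at monomer size. Your small upper peaks suggest that possibility. DTT in the sample would both unmask monomer and release complexes, so the recovery cannot distinguish them.

Separate first and reduce afterwards, using diagonal slab gels:

1. Repeat the doses, including zero, and block with 100 mM N-ethylmaleimide (NEM) for five minutes before lysis.
2. Run duplicate non-reducing lanes with ladder mixed in. Blot one directly.
3. Soak the other in 500 mM DTT at 65 °C for 15 minutes, titrating until recovery plateaus.
4. Lay it across a second gel, overlay reducing buffer, run and blot.
5. At monomer height, measure the diagonal spot, D, and the summed spots from larger species, C, without saturation. Plot 100 × C/(C + D).

Check that peroxiredoxin 1 dimers drop below the diagonal and that NEM does not weaken detection. The curve is semiquantitative, because large complexes may enter poorly. Evidence for masking comes from one protein, but a strong D where the direct blot showed little monomer would support it for your kinase.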